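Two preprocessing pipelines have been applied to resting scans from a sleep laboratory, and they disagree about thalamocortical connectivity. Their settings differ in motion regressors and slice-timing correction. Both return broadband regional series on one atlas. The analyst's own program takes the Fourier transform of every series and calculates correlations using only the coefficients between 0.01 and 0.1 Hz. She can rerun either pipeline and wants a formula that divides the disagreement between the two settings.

A regional series arises by preprocessing a scan and then retaining certain frequencies. Write its connectivity with another region as z(m, s, F) = arctanh(r), where m is the motion model, s is the slice-timing choice and F is the band actually retained. One person's gap is

G = z(m₂, s₂, F₂) − z(m₁, s₁, F₁).

Adding and subtracting z(m₂, s₂, F₁) separates out a filtering term, z(m₂, s₂, F₂) − z(m₂, s₂, F₁). When F is known only from a supplier's label, this term may be nonzero despite identical labels, and one must inspect variants and spectra and then match filters. Here her program selects the same band from both broadband outputs, so F₁ = F₂ and the term vanishes.

Dropping F, and adding and subtracting z(m₂, s₁), gives

G = [z(m₂, s₁) − z(m₁, s₁)] + [z(m₂, s₂) − z(m₂, s₁)].

The first bracket measures motion regression, and the second measures slice timing. She therefore reruns pipeline 1 with pipeline 2's motion model and averages each bracket across participants. Repeating the substitution in the opposite order shows whether the settings interact.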